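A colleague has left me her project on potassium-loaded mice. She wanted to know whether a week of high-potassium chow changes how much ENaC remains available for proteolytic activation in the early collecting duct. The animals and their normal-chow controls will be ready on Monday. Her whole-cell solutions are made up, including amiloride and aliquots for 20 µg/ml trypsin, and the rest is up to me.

Both diets need mock-treated cells, since upward drift in this segment could pass for activation. Late measurements won't do either, as trypsin-stimulated current typically turns downward after 3–5 minutes. I'll keep amiloride going on and off in two-minute rounds, set each cell's amiloride-sensitive current at minute −1 to one, and always read minute +3. Subtracting that diet's average normalized mock value at minute +3 leaves the trypsin effect. Only one laboratory's experience supports this schedule, so I'll verify the peak on practice tubules before Monday.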